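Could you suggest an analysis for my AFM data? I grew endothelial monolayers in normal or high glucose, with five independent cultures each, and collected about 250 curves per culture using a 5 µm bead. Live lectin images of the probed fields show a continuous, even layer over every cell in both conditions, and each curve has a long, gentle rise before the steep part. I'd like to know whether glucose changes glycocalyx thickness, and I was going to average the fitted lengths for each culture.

Your averaging plan is sound. It would mislead on a patchy surface, such as an excised artery, where bare sites return spurious short lengths and high moduli and must be separated out first. Your images and curves show a coat everywhere you probed, so there is nothing to separate.

1. Fit the high-load part of each curve with F = (16/9)E√R δ^(3/2), where δ is indentation and R is 2.5 µm. This gives the cell modulus E and contact position Z₀.
2. Convert to separation with h = Z₀ − Z + d + δ, where d is deflection and piezo position Z increases toward the cells.
3. Obtain length L and grafting density N from F = 50k_BT R N^(3/2) L exp(−2πh/L), fitted over 0.2 < h/L < 0.9.
4. Take geometric means of L and E within each culture, and compare conditions with cultures as your replicates.

Forcing these curves into two clusters would only cut one population in two. If L falls in high glucose, you can read that as thinning.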